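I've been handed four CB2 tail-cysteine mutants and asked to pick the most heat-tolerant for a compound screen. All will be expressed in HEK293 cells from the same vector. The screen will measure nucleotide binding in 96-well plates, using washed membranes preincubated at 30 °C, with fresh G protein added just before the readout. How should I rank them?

G protein decay could be confused with receptor decay, but ours is added fresh after the warm incubation. The larger question is whether my test and the eventual assay will put the receptor in different surroundings, since that can change which mutations matter. CB2 missing its palmitoylation site holds up in membranes but deteriorates quickly in detergent, so a membrane winner can become a loser on purification.

Our receptor, though, is never extracted. It goes into the plates in its bilayer, and stability there is exactly what I'm being asked for. A detergent ranking could point me to the wrong mutant.

I'll prepare membranes from wild type and all four mutants, heat aliquots across a temperature range in the screening buffer, and chill them. Then I'll add G protein, normalize each curve to its unheated control, and choose the functional mutant with the highest apparent melting temperature.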